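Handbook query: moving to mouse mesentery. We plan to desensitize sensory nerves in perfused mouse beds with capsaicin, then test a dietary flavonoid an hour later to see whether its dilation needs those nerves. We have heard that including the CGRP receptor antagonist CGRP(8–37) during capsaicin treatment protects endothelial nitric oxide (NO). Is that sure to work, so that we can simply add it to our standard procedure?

It protects NO in rat mesentery, but neither the loss nor the protection can be taken for granted in mice. Check first, and try the antagonist if NO falls.

1. Prepare capsaicin and vehicle beds on the flavonoid schedule, because the deficit can develop over time.
2. Run in 10 µM indomethacin for 15 minutes and leave it on. A prostanoid can replace missing NO and make ordinary acetylcholine relaxation look intact.
3. Raise tone with 70 mM KCl, removing equimolar sodium, to prevent relaxation through hyperpolarization.
4. Measure relaxation to one minute of 100 nM acetylcholine as a percentage of that tone. If the groups match, proceed without the antagonist.
5. If relaxation drops, apply 300 nM SNAP for two minutes. A normal response locates the fault in the endothelium.
6. For that fault, give fresh beds 300 nM CGRP(8–37) from 15 minutes before capsaicin until treatment ends. Repeat steps 2–4 to see whether NO is protected.
7. Verify nerve desensitization and antagonist washout, since either failure would distort the comparison. When these checks pass, test the flavonoid.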